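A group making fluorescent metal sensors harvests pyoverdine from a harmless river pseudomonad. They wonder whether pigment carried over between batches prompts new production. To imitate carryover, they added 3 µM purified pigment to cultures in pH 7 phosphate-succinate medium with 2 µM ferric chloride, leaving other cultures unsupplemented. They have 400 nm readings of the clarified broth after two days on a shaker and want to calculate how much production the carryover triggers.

The broth contains both old and new pigment, so new production is N = A400/0.019 − 3 for supplemented cultures, in µM with a 1 cm path. Unsupplemented cultures give a background B = A400/0.019. The estimated response is N − B.

That difference represents triggered production only if B is small. With ferric chloride, iron scarcity drives B high, while the supplemented cells obtain iron through the added pigment. Whenever starvation elicits more synthesis than the pigment does, N − B is negative despite real induction. Subtracting the dose cannot repair this.

B must therefore be lowered experimentally. Ferrous sulfate at the same 2 µM can keep it near zero for two shaken days, with no chelator, despite oxidation in air. Put the pigment into iron-free medium first, so it is ready to capture iron before it precipitates. Follow with 2 mL per liter of just-dissolved, filtered 1 mM ferrous sulfate, then inoculate lightly and repeat the measurement beside ferric cultures.

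Support across species is thin. Make sure this organism grows with B close to zero, or titrate to the least iron that achieves this.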